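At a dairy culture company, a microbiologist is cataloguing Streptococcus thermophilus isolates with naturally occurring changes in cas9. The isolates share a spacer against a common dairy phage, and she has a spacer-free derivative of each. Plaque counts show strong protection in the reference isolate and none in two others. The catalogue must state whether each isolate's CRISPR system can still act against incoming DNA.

Plaques accumulate over successive infections, so leaky immunity may leave their number unchanged. Transformant counts instead scale with competence multiplied by the chance of plasmid establishment. Dividing empty-vector efficiency by target efficiency within one batch therefore cancels competence and exposes interference.

Accordingly, transform cells already expressing Cas9 and guide with empty, target and escape-mutant plasmids, in three independent batches. Take log10 of that ratio and subtract the spacer-free value. A reproducible positive remainder, with escape transforming normally, indicates activity.

This advantage rests on limited E. coli evidence, so verify it here with a known weakened control.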